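Bafilomycin's job is to halt digestion in lysosomes, so that a vanishing protein piles up at its destination. After long treatment, though, the protein may collect in the Golgi, probably because the inhibited proton pump also supports exit from there. Its trip to lysosomes is then overlooked. Any inhibitor that also acts upstream of a measurement can mislead in this way.

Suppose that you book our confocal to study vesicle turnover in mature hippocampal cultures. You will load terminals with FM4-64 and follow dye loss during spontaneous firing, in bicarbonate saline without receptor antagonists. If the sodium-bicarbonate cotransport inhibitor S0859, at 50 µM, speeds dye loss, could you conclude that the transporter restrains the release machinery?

Dye loss depends on upstream firing, much as lysosomal accumulation depends on delivery. A drug that raises firing would empty terminals faster with their machinery unchanged. Unlike bafilomycin, S0859 presumably reaches upstream through a different protein, so genetics should separate its actions.

At your concentration, S0859 can suppress postsynaptic GABA-A responses completely within minutes, without inhibiting glutamatergic currents. You could therefore report only that it accelerated dye loss, with receptor and transporter inhibition undistinguished.

We advise testing GABA-A conductance with focal 30 µM isoguvacine in tetrodotoxin, then imaging under a gabazine dose that gives the same block. If dye loss accelerates similarly, disinhibition may be sufficient. Before naming the transporter, reproduce the effect by knockdown and show that GABA-A conductance survives.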